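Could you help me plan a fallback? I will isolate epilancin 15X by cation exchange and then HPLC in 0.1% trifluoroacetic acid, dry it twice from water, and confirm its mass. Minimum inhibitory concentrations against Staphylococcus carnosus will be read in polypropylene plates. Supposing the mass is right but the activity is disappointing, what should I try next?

Look at what accompanies the peptide off the last column. A charged compound retains partner ions that drying cannot remove, and a correct mass doesn't show that they have gone. An intact molecule can thus be tested in a form that misrepresents it.

Yours will be the trifluoroacetate salt, however often you dry it from water. For unknown reasons, that makes epilancin 15X look much less potent, although the trifluoroacetate is too dilute to affect growth itself. You might discard a perfectly good batch.

Before growing more culture, lyophilize the peptide overnight from 2 mM HCl at least three times. Then take it up in sterile water, remeasure the concentration and repeat the assay. Better still, allow four to five days to do this before your first plate.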